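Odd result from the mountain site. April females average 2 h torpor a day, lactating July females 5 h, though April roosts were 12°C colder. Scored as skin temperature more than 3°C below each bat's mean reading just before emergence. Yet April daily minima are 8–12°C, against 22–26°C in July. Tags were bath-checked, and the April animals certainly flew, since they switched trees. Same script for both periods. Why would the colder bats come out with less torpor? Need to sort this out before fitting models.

My best bet is that the April reference temperatures are too low. In cool weather bats can stay cold for days and show low skin temperatures even at emergence, so the cutoff sinks with them. A reference of 16°C gives a cutoff of 13°C, so a bat sitting at 14°C all day scores as active. Switching trees shows that they flew at some point, but not that their skin was warm during that window.

The quickest check is to list each bat's reference, then plot a few April days with the window and cutoff marked. I'd expect warm skin to read roughly 32–37°C.

- If the window falls on the trough or rising limb, it may be too long or mistimed. Small bats can rewarm in 15–30 minutes and leave straight away. I should also check for nights without emergence, where the script may substitute sunset or mistake signal loss for departure.
- If even the last readings before flight are low, the bats may be leaving with cool skin, and shortening the window won't help. Cold air or loose glue can also cool the tags. Plateaus that follow roost temperature would support that, and faulty records need separate cutoffs or exclusion.
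- If the references are normal, I'll count valid readings per day. Cold tags pulse slowly and can drift in frequency, so the logger may miss torpor and the script may count the gaps as zero.

Assuming it's the reference, I'll rescore both periods using each bat's 80th percentile of all valid readings, minus 3°C. That uses warm spells whenever they occur, whereas the mode could also sit in torpor. It's a rule of thumb and needs more than a fifth of readings to be warm, so I'll check that it lands on each bat's warm plateaus. Where it doesn't, I'll treat durations as lower bounds and try a higher percentile, or fall back on a common 28°C cutoff and rerun at 25 and 30°C. July will be sensitive to that choice because its minima are so shallow. Days with less than about 80–90% coverage of the roosting period get flagged rather than totalled.

Before modelling, I'll hand-score five days from each period against the script and add a warning for any individual cutoff below about 30°C. I expect April to come out with much more torpor than July, as the minima already suggest.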